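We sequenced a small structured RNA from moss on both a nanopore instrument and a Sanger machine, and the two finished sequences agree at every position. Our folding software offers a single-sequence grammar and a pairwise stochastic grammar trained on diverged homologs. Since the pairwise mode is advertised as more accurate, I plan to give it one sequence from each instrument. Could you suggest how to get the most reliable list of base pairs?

Use the single-sequence mode, unless you can find a homolog of about 55–80% identity. Your two files amount to comparing the RNA with itself. A grammar trained on diverged relatives can overpredict pairs on such input, probably because it associates conservation with stems and now sees conservation everywhere. Expect about as many true pairs, while the percentage of calls that are correct drops, perhaps by up to ten points. This is not established for every grammar, so fold some known structures both ways and compare correct/reference pairs and correct/predicted pairs separately.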